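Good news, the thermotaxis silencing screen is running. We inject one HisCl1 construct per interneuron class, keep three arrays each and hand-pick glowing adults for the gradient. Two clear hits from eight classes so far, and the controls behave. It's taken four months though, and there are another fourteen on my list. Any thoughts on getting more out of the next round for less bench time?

I'd drop the hand-picking first, since you pay that cost on every assay. Run the mixed population from each array on the gradient, then score glowing and dark animals separately at the end. The dark siblings become a control on the same plate, with the same histamine and gradient. Use a bright co-injection marker, stop the worms with chloroform vapour and photograph or count them promptly. Try it on one existing hit and one negative before switching over.

For the remaining fourteen, I'd also change the following:

- Build all the constructs in one backbone and inject them in one or two blocks, so the waits overlap. Ask for published HisCl1 lines first, and price an injection service if that is your slow step.
- Keep three arrays but screen the two with the best expression, freezing the third. Save it and the full no-histamine controls for hits or disagreements.
- Fix the first pass in advance, say three plates per line on separate days, and run several classes a day with one known hit as a shared positive control.
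- Start with the classes most heavily wired to AFD, AIY and your two hits, since they are the likeliest to pay off.
- Include a broader line or two covering your strongest candidates, earlier negatives included, but avoiding your hits. Specific lines can miss a role, perhaps because other neurons compensate or silencing is weak. If only the broad line has a defect, knock down its HisCl1 in the candidate with sense and antisense RNA. Restored thermotaxis on histamine implicates that cell as part of a circuit. The RNA can spread, so check specificity by targeting GFP the same way.

If transmission is too low for mixed plates, add a hygromycin or G418 resistance marker to new arrays and grow them on the drug. You can then wash off nearly pure carriers, but need a resistant control raised the same way, because growth conditions affect thermotaxis. Where cGAL drivers already exist for your neurons, crossing them to an integrated UAS::HisCl1 line gives stable strains, and is the better investment if you'll want imaging or activation later.

I wouldn't pool classes just to save time, because with one in four hitting you'd spend most of the saving splitting pools again. Likewise, save integration for the hits you intend to follow up.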